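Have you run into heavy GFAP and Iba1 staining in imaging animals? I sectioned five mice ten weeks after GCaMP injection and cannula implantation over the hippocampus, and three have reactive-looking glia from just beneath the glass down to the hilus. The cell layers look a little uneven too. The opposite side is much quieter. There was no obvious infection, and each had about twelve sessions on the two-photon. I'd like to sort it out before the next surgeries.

Some gliosis directly beneath the glass is normal, but reaching the hilus suggests injury. I'd suspect these causes, in order:

1. Cannula compression fits the uneven layers. Look for flattening matching its footprint, and seat it 100 to 200 µm shallower.
2. Viral toxicity follows expression, often with GCaMP-filled nuclei. Dilute to around 1e12 vg/mL.
3. Seizures may disperse granule cells and kill hilar neurons. Strong GCaMP6s or jGCaMP8s expression in granule cells can provoke them, so if that describes your mice, pilot diluted GCaMP6f with weekly EEG. Check movies for waves or synchronous flashes, especially around weeks 6 to 8, though short sessions can miss them. Video the cages, and report episodes to your vet.
4. Laser heating centers on the imaged field. Compare power logs and aim below about 150 mW.

Stain spare sections for NeuN and see whether damage extends beyond the cannula with the GCaMP. If that's inconclusive, compare virus-only and cannula-only mice.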